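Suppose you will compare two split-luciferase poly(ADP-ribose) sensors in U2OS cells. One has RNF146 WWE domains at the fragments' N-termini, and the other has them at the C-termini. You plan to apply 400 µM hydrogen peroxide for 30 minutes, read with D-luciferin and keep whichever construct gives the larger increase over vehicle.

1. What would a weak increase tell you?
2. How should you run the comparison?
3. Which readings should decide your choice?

1. Calling that construct poor could discard a working sensor. Under these conditions, light rises across roughly 12.5–50 µM peroxide and is suppressed beyond that, so 400 µM can understate responsiveness.

2. Test vehicle and twofold steps spanning 3–400 µM. Pair each construct with a nonbinding control carrying R163A in the WWE on the N-terminal luciferase fragment. Divide each line's readings by its own vehicle value.

3. Use doses below the peaks, where the sensors climb and their mutants stay flat. Choose your orientation from those ratios.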